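A reactive step can make more products than the one it was chosen for. Today's reading gave me an example. Aryl azides, meant to join only to alkynes, can at millimolar concentration attach to an unusually reactive protein cysteine. A supposedly inert control thus creates a new species. What generalises is that a reagent meets every susceptible group, whatever we intended.

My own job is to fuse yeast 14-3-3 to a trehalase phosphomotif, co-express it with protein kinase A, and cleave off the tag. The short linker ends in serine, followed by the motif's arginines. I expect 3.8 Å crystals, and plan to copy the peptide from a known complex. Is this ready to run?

The kinase is my azide, and the linker serine is my overlooked cysteine. However, an azide adduct announces itself by its mass, whereas a phosphate on either serine weighs the same. If the linker took the groove, I would overstate binding by the motif and draw contacts that don't exist.

So, not yet. Protein kinase A can apparently phosphorylate a linker serine with arginines downstream, and 14-3-3 can bind that stretch backwards. The evidence is thin, so for my yeast construct this is a suspicion. I'll remake the linker without serine or threonine. For any crystals of the old version, I'll trace from the conserved C-terminal tryptophan, including symmetry mates, count residues to the phosphate, and refine each feasible serine in both directions.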